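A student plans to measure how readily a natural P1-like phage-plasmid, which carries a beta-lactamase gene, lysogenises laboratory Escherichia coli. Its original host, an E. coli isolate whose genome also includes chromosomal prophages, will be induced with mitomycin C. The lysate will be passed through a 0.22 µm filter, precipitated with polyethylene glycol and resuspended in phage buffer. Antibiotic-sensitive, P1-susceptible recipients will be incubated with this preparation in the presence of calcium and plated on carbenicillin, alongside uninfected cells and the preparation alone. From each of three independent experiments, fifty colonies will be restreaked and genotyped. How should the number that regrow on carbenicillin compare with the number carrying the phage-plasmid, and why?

The two numbers should be essentially equal: all or nearly all of the fifty colonies in each experiment should regrow, and those that do should carry the phage-plasmid.

The beta-lactamase gene is part of the phage-plasmid's own genome. A recipient that takes up this DNA, circularises it and maintains it as a plasmid becomes both a lysogen and stably resistant. Restreaking removes any sensitive satellite colonies, while the two control plates check for spontaneous resistance and surviving donor cells.

Mitomycin C may also induce the chromosomal prophages, so could they deliver the gene by generalized transduction? One would have to mispackage that particular DNA and infect the recipient, and the fragment would then have to persist by transposition or recombination in a cell with no matching plasmid. This chain of rare events should be orders of magnitude less frequent than lysogeny by a phage whose normal particles all carry both the gene and a replicon. Resistant colony counts are therefore a sound measure of lysogen formation.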